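When does a cutoff stop meaning what its label says? I've been reading about mice scored as asleep after 40 seconds without breaking an infrared beam. This serves for lean animals but can erase the additional sleep of obese ones, possibly because broader bodies break beams with slighter movements. The definition has the original subjects built into it.

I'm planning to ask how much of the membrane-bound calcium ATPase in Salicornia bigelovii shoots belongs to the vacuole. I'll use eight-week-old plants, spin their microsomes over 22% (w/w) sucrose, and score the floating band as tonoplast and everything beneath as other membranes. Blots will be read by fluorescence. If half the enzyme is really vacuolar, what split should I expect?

I too am defining a category by a threshold from other subjects. Floating stands in for tonoplast as stillness does for sleep, and works only if the membrane is lighter than 1.09 g/mL. Here it is estimated at 1.11–1.13, or 26–31% sucrose. I should expect far less than half the enzyme on top, and would underrate the vacuole's share.

Nearby cutoffs don't rescue the mouse method, but mine can be moved once I've located this unusually heavy tonoplast. I'll run continuous 20–45% sucrose at 100,000 × g for about 14 hours at 4°C, measure twelve fractions' densities, and compare my enzyme's profile with V-ATPase and markers for the other membranes. Only then will I choose steps, placing them on either side of the tonoplast peak.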